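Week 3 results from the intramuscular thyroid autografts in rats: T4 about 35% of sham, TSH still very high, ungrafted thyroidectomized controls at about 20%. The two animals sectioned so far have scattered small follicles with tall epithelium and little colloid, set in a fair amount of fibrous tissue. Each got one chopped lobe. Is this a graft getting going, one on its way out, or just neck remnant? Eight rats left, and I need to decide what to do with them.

My best bet is a graft getting going. Small follicles with tall epithelium and little colloid are what living thyroid looks like under heavy TSH drive, when it is using colloid as fast as it makes it. Chopped grafts lose their centres and regrow from the surviving rim, so fibrosis at three weeks is expected, and recovery often takes six to twelve weeks. A failing graft would more likely show degenerating follicles, pyknotic nuclei and debris.

Neck remnant can't explain follicles in muscle, but it could explain some of the T4. Your controls' 20% represents remnant plus assay background, so only the extra 15 points can be credited to the graft, and only if that exceeds the scatter between animals.

I'd keep all eight and stop sectioning for now. Measure T4, TSH and weight at weeks 5, 8 and 12, alongside the shams and ungrafted controls. Avoid thyroxine if their condition allows, since TSH is driving graft growth, and check calcium if the parathyroids were removed. Expect T4 to rise first and TSH to lag. Meanwhile, stain your existing blocks for Ki-67 and CD31, with TTF-1 to find cells buried in the scar. Dividing follicular cells with capillaries around them would be the quickest reassurance.

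Make the decision at week 8. If T4 is pulling away from the controls, continue to week 12, then excise the graft in about four rats and remeasure one to two weeks later. A fall to control levels shows the graft was the source. Pertechnetate imaging can separate neck from graft without surgery, if you have access. Either way, examine every neck histologically at the end.

If T4 is flat or falling at both weeks 5 and 8, harvest them and assume too little tissue survived. Next time, use both lobes, cut to about 1 mm and spread among several small, blood-free pockets, each marked with a nonabsorbable suture so you can find it. Finer isn't always better, since thyroid minced to about 0.2 mm can disappear in mouse spleen, possibly from cutting damage to follicles. That may not hold in every lab or in rat muscle, so compare a few sizes at equal mass before going much smaller.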